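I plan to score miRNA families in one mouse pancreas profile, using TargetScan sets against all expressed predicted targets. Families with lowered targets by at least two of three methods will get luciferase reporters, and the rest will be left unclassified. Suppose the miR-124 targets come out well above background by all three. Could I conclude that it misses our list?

You would be judging a repressor by how its targets stand against other genes, which can mislead when high values are used to grade scarcity. Once a repressor is too rare to act, having still less probably changes little. In a single tissue profile, miRNAs with raised targets are not detectably scarcer than those with unshifted targets.

For that to hurt you, though, something must depend on the difference between raised and unshifted. Your rule treats them identically and assigns neither an abundance. The miR-124 targets might sit high because of their own properties, but they would still fail to qualify as lowered.

So yes, it misses the list. Build reporters for the qualifying families as planned.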